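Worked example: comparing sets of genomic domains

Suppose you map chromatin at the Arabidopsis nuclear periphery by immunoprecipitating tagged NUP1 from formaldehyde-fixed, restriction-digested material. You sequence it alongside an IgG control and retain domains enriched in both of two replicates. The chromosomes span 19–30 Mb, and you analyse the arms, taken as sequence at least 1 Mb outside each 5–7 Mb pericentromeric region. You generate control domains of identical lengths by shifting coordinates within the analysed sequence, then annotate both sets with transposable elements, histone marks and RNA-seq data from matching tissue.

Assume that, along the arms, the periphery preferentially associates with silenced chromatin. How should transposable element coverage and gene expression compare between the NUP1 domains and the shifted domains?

Your shifted domains preserve length and sample the same arms, so they provide a sensible background unless something besides peripheral position selects for silent sequence.

The handling could exert some selection. Formaldehyde captures incidental neighbours and can make compact chromatin harder to release, restriction digestion depends on site density and accessibility, and beads and antibodies retain some DNA nonspecifically. However, the IgG material undergoes the same fixation, digestion and capture, which accounts for much of this. Residual accessibility bias generally favours open, transcribed regions, so it would weaken your expected contrast. To reverse it, that residue would have to outweigh real enrichment across whole domains, which is unlikely. NUP1 may also contact some active genes at pores, but under your assumption these should be exceptions within a mostly silent neighbourhood.

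The other concern is the 1 Mb boundary. Transposon density declines gradually away from centromeres, so domains clustered at the inner ends of the arms could look silent simply through position. Yet you have already removed a 5–7 Mb pericentromeric region, and the margins bring that to 7–9 Mb of each 19–30 Mb chromosome. That is a generous exclusion in Arabidopsis, where the steep part of the gradient lies close to the centromere and the remaining arms are largely gene-rich. For position to explain the result, a strong gradient would have to persist beyond the margin, with the NUP1 domains crowded into it. A small contribution is possible, but a dominant one is unlikely.

You should therefore expect higher transposable element coverage and lower gene expression in the NUP1 domains than in the shifted domains, with more silent or weakly expressed genes. Repressive marks such as H3K27me3 or H3K9me2 should tend to be enriched as well. The distributions will overlap, since a preference for silenced chromatin does not make every peripheral gene inactive.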